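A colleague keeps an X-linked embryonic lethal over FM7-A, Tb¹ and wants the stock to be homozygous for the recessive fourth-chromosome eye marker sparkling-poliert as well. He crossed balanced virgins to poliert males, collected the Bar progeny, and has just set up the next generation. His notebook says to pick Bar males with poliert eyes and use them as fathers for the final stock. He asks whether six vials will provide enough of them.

More vials will not help, because the planned fathers are inviable. FM7-A is a translocation that leaves its rDNA and essential X-tip genes on an unmarked fourth chromosome. A male with two poliert fourths has lost that piece and dies. Since males carrying the embryonic lethal die too, the stock cannot become fixed for poliert. Bar females with poliert eyes can appear, but they survive on the tip of their other X. He should rebalance the lethal over FM7c first and then make poliert homozygous, which also clears out the translocated fourth.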